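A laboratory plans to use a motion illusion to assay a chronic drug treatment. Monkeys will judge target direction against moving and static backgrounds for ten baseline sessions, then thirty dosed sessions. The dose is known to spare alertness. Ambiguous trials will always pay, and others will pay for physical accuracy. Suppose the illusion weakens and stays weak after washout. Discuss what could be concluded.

Sedation is an unlikely explanation, since this dose spares alertness. However, treatment coincides with accumulating practice at a task where expressing the measured effect reduces earnings. Learners gradually shift their responses to cancel such effects.

Although ambiguous trials always pay, each background produces lopsided errors elsewhere, making an opposing criterion profitable. That would shrink the measured illusion and persist after washout, imitating a lasting drug action. The result would not show that the drug did anything.

The laboratory should place each context's reward boundary at the animal's own estimated perceptual shift from baseline onward. It should fit all contexts together after each trial, using informative priors, with the static shift fixed at zero and a shared decision bias fitted separately. Priors must be broad enough to admit a real drug effect. "Right" should earn reward when the stimulus exceeds the context's posterior mean shift, and "left" when it falls below, regardless of the decision bias.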